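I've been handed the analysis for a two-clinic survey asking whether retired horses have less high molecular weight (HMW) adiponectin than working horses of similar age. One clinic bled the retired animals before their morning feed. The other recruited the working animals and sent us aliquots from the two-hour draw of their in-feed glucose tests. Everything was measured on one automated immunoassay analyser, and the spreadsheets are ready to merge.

Can I pool these? For total adiponectin I would worry less, but the HMW form goes up after a glucose meal, often by a fifth to a half. That alone could put the working horses ahead, whichever analyser we used. No model can untangle it, because all of them had glucose and none of the retired horses did.

I'll request their pre-meal aliquots and verify that both clinics withheld hay and concentrates for at least three hours. Otherwise I need fresh resting samples. If neither is available, I'll report that workload and sampling effects are inseparable.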